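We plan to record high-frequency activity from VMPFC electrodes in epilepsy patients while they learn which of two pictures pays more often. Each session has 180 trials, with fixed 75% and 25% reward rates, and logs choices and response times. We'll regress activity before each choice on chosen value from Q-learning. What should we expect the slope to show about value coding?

Your regression gives one quantity the whole job of explaining a signal that may have two sources. When a model has no room for a second contribution, its remaining parameters bend to accommodate it, often with a respectable fit. Geneticists meet this when they fit one population expansion to DNA bearing traces of two: the model follows the dominant trace and can still pass its test.

Your patients will grow surer as chosen value climbs. In fMRI, VMPFC activity follows that confidence, so I'd expect a positive slope that overstates value coding. For electrodes this is a suspicion, and needs testing.

After every choice, before feedback, ask how likely it is that the better picture was chosen, from 50% to 100%. Response times can't substitute for this. Z-score the ratings and chosen value within patient and run, enter both in one regression without orthogonalising, and compare their coefficients. Claim value coding beyond confidence only if the value term survives.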